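How do you know that your control does nothing? Yeast researchers might trust D-serine because it can't substitute for its nutritious mirror image, L-serine. Yet at high doses both prolong survival, the D form inexplicably, so comparing them undersells the nutrient.

Splicing researchers might trust an insert because it was published as neutral. Yet a short, unnoticed motif within it can suppress a splice site, leaving true suppressors looking ordinary. Each control imitates the thing being tested.

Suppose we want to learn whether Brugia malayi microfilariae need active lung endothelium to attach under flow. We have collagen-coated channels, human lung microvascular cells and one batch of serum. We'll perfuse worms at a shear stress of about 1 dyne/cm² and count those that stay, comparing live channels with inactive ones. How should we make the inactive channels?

We have to build a control, and if building it encourages attachment, it becomes our D-serine, cancelling whatever the living cells contribute. You'd probably reach for fixative. But on umbilical vein cells in static culture, aldehydes can increase worm binding tenfold or more, possibly through cross-linking, whereas azide leaves it roughly unchanged. Laboratories differ, and under flow we can only suspect the same.

So start with unfixed cells and sodium azide, two hours at 37°C, then five warm washes. Use the lowest inactivating dose that preserves coverage. Perfusion may let the cells recover, so confirm inactivity and confluence before and after each run. Add fixed channels separately, to check whether modifying the surface lifts binding above both live and azide-treated channels.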